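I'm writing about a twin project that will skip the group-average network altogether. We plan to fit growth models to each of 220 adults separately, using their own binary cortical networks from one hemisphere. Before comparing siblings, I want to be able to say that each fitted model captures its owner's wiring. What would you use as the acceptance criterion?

Most people would accept any fit with a small max(KS), the largest mismatch among the degree, clustering, betweenness and length distributions. However, good scores with misplaced hubs and missed long edges occur in individual human networks just as they do in consensus ones. Personal fitting leaves the score blind to location.

For each twin, simulate 100 networks per model with that person's nodes and edge count. Keep max(KS), and add the Spearman correlation with their actual nodal degrees. Then work out the percentage of true connections found and of simulated connections that are wrong, separately for under 30, 30–90 and over 90 mm.

Run two controls through the same process, one using distance alone and one using similarity on 20 random maps smoothed by five neighbor-averaging rounds. For a target, compare unrelated participants on max(KS), Jaccard overlap and degree correlation, holding atlas and density constant.

Make your criterion placement that surpasses the controls and comes close to that target. Carry low-scoring fits that miss it into the sibling analysis only as summaries of network distributions.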